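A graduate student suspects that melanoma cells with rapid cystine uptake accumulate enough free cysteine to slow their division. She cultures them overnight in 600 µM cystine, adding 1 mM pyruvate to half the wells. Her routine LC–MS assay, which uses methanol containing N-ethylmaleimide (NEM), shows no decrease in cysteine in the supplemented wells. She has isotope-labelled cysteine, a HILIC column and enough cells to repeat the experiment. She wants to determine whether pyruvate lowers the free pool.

**1. Does her result settle the matter?**

No. Pyruvate stores cysteine in a reversible adduct, 2MTDC. By consuming free cysteine, even 0.5 mM NEM reverses that binding and can erase the difference. She needs NEM-free extracts and a readout fixed before lysis: the irreversible cysteine conjugates 1DC, from dihydroxyacetone phosphate, and 3GC, from glyceraldehyde-3-phosphate.

**2. How should she measure them?**

- Set up parallel wells for plain extraction, NEM extraction and cell volume.
- Incubate 2.5 mM labelled cysteine with each triose phosphate separately (1 mM, one hour, 37°C). Quench these standards with ten volumes of 80% methanol containing 0.5 mM NEM and 2 mM ammonium formate, pH 7.
- Rinse cells twice with ice-cold saline on ice. Scrape into 500 µL of plain 80% methanol per six-well-plate well, using the quench solvent for the NEM wells.
- Spin at 17,000 × g for five minutes at 4°C, and vacuum-dry 350 µL of supernatant.
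- Redissolve in 40 µL of 80% methanol per µL of cell volume, vortex, respin and transfer to vials.
- Reserve an unspiked aliquot for 2MTDC, because the standards contain NEM. Spike the remainder equally.
- Run alkaline ZIC-pHILIC, monitoring both conjugates ([M+H]⁺ 194.0482, with 1DC slightly earlier), 2MTDC ([M−H]⁻ 190.0180) and Cys–NEM ([M+H]⁺ 247.0747). Match retention and fragmentation to the standards to exclude isomeric carboxyethylcysteine.
- Divide each conjugate's area by its standard's, and calculate fold changes against unsupplemented wells.

**3. What would support sequestration?**

The conjugates should fall and 2MTDC should rise while Cys–NEM holds up. She must also measure triose phosphates and conjugates in spent medium, since altered glycolysis or export could mimic the fall. Support for this approach is narrow and indirect, so she should verify that the conjugates increase across 50–800 µM cystine and decrease with 0.5 µM erastin. They accumulate over time, may miss rapid changes and cannot supply concentrations.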